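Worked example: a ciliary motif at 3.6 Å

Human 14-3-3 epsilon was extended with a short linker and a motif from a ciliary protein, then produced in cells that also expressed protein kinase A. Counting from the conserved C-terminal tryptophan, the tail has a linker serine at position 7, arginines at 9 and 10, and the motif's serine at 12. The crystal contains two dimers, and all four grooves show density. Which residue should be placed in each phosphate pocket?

An extended chain spans at most about 3.5 Å per residue, even when its side chains are invisible. Serine 7 can therefore reach about 25 Å from the tryptophan, and serine 12 about 42 Å. Both are candidates, since serine 7 has downstream arginines and might be phosphorylated and bound backwards. Copying a consensus complex would conceal this possibility, whose frequency is unknown.

In maps calculated without peptide, measure between the alpha carbons of the bound residue and each nearby conserved tryptophan, including symmetry mates. If the supplying tryptophan is 30 Å away, serine 7 is excluded. At 18 Å both remain possible, because the tether may loop.

Next, count residues along the connecting density and note where it enters the groove. An unbroken path reaching the pocket in only seven residues indicates the linker. For each groove, refine feasible candidates identically in both directions and compare omit density and geometry, reporting any tie as ambiguous. Test the assignment by changing serine 7 to alanine, and keep serine and threonine out of future linkers.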